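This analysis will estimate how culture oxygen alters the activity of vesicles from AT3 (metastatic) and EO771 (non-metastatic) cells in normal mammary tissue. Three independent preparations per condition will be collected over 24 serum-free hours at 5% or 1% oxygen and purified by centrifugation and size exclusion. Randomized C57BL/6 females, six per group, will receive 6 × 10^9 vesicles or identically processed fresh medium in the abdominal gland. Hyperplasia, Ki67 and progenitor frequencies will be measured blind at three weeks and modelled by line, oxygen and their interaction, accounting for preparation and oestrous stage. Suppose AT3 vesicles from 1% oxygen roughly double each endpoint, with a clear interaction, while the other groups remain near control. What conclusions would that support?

This result would support the conclusion that culture at 1% rather than 5% oxygen makes AT3 vesicles able to induce hyperplasia, proliferation and progenitor expansion in normal mammary tissue, with no comparable change in EO771 vesicles at this dose and time.

Because every vesicle group receives the same particle number, the difference reflects activity per particle rather than greater release under hypoxia. Processed fresh medium accounts for the injection and for material introduced during purification. Independent preparations guard against one unusual batch, and adjustment for oestrous stage addresses a major source of variation in Ki67 and progenitor frequency. The interaction directly tests whether oxygen matters more in one line than in the other.

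AT3 and EO771 differ in many ways besides metastatic behaviour, so could the response be peculiar to AT3? It could, and that would matter if the aim were to establish a property of metastatic cells in general. Here the aim is to estimate the oxygen effect in these two lines. Each is compared with itself, so its genetic background is the same at both oxygen levels, and any difference in how the lines respond is what the interaction is meant to capture.

We will therefore report a roughly twofold, hypoxia-dependent effect of AT3 vesicles, giving the within-line oxygen contrasts and the interaction, with confidence intervals, for each endpoint.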